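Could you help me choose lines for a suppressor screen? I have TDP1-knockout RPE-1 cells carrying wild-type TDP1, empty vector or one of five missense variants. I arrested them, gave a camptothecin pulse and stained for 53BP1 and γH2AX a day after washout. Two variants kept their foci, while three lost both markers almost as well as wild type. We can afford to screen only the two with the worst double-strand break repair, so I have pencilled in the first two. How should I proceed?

Run neutral comets on all seven lines before choosing, above all on the three variants that look recovered. Foci report signaling, and one genotype can lose them while its DNA stays broken. Because 53BP1 and γH2AX share a pathway, both can mislead together, and your worst variant could be one you are about to discard.

1. Pilot camptothecin in arrested cells, starting at 25 µM for one hour, to get clear but unsaturated tails.
2. Collect cells untreated, at washout and after 24 hours without serum, with matched vehicle controls. Stain for foci at the same dose and times.
3. Embed, lyse and electrophorese in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3, at 0.5 V/cm for one hour. Tally apoptotic-looking comets separately.
4. In each of at least three independent experiments, calculate E(t), the treated minus vehicle mean tail moment at t hours after washout. Rank by E(24), report E(24)/E(0) as the fraction remaining, and leave indistinguishable lines tied.
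5. Where comets and foci disagree, fuse recovered cells with mitotic cells at about five to one in 50% polyethylene glycol. Incubate with demecolcine for one hour at 37 °C, spread, stain with Giemsa and count chromosome fragments above untreated levels.

Screen the two variants with the highest E(24), even if their foci clear. Check their expression first, and compare each with empty vector, since an inactive protein may obstruct backup repair. If a chosen line loses foci while keeping breaks, foci cannot serve as its screening readout either.

The evidence for reversed rankings is narrow, and your original choices may hold. The matched comets will tell you before you spend the budget.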